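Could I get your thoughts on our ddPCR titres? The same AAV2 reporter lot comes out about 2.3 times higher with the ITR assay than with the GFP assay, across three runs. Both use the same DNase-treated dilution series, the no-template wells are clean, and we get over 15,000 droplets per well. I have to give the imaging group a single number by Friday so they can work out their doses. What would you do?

I would give them the GFP titre, averaged over the three runs and labelled "vg/mL by ddPCR, GFP target". It is the better measure of genomes that can produce a signal, and I wouldn't average it with the ITR result.

ITR assays commonly read higher, and your clean controls and reproducible ratio suggest a systematic difference. These are the likely contributors, in order:

1. Each genome has two ITRs. They count once if they share a droplet, but twice if they are separated by digestion or breakage, which could explain most of your gap.
2. Truncated genomes and packaged plasmid backbone can carry an ITR without GFP. They survive DNase inside capsids but won't express your reporter.
3. The GFP assay could be reading low. Check for rain and confirm that the primers and probe match your GFP variant. If the clusters are poorly separated, run an annealing gradient from 55 to 65°C.

If you have time for one plate before Friday, run GFP alongside a promoter or polyA assay, ideally as a duplex. Agreement within about 20% supports the GFP number, and double positives above chance indicate how many genomes span both targets. Include your vector plasmid, cut to separate the ITRs without cutting either amplicon, which should give an ITR to GFP ratio near two.

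If the second target reads much higher and GFP also underperforms on the plasmid, report the second target instead. If the plasmid behaves but the vector targets disagree, keep the GFP figure and check for truncations on an alkaline gel later.

Before sending the number, ask the imaging group how the virus behind their previous doses was titred. Many suppliers use ITR qPCR, so the same nominal dose based on GFP could deliver twice as much virus or more. If they can't tell you, suggest a small pilot at the planned dose and threefold either side.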